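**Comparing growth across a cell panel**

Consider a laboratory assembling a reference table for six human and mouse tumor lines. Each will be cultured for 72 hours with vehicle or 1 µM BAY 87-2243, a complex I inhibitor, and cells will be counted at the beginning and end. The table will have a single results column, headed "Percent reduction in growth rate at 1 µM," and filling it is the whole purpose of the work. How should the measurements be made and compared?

Apply the same 1 µM concentration to every line and compare each with its own vehicle control. The requested quantity is the effect of that concentration, so holding it fixed is the right design.

Doses must be set line by line when an experiment claims that complex I has been fully blocked. Acute blockade with this compound takes about twenty times more in B16-F10 than in SKOV3 or HCT116, even though 1 µM slows their growth similarly. Attributing an effect to complex I also requires showing that knockouts are spared. This table claims neither blockade nor mechanism. Its entries hold whether slowing comes from complete inhibition, partial inhibition or another action, and adjusting the doses would answer a different question.

The procedure is an ordinary growth assay.

1. Seed each line at a density that keeps its controls growing exponentially throughout. Use a common medium where possible and record its composition.
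2. Count representative wells when treatment begins to obtain the starting number, N₀.
3. Add drug or an equal amount of vehicle, keeping DMSO at or below 0.1%. Spread both treatments across the plate.
4. After 72 hours, count viable cells to obtain N for each condition.
5. Calculate the number of doublings as D = log₂(N/N₀). Using doublings accounts for the fact that some lines divide faster than others.
6. Calculate percent reduction in growth rate as 100 × (1 − D with drug / D with vehicle). A value above 100 means a net loss of cells.
7. Repeat with independent cultures, and report each line's mean and confidence interval.

The caption should state the compound, concentration, medium and duration, and describe the values as growth responses under those conditions. No respiration titration or knockout line is needed for this purpose. The laboratory should run all six lines at 1 µM and fill in the table.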